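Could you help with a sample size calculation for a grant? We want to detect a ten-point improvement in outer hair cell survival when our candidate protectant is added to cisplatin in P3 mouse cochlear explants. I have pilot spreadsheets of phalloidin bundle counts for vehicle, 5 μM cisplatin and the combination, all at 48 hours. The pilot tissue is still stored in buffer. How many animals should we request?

Rescore the pilot before calculating anything from it. Cisplatin can decapitate hair cells, so some bundles in your spreadsheets may have no cell beneath them. The excess is probably several percent, although it is not well characterized. It also need not cancel between arms, because your compound might preserve bodies and surface structures to different degrees.

1. Stain the stored tissue from all three arms for myosin VIIa, refreshing the phalloidin if needed.
2. Code the samples and select 220 μm stretches one fifth of the way in from each end. Keep the regions separate, and choose one in advance as primary.
3. Acquire stacks through the full depth of the hair cells. Read them slice by slice, since flattening can lend an orphaned bundle a neighboring body.
4. Score a cell as intact only when its bundle connects to its own body. This rule matters most, and it should also define the grant's endpoint. Record bodiless bundles and bundleless bodies separately, as the latter may be alive.
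5. Express each intact count as a percentage of the vehicle mean for that region. Compare the fraction of bodiless bundles between arms to see how much they affected the apparent benefit.
6. Estimate the standard deviation, s, of the rescored percentages within the two cisplatin arms. With one explant per animal, 80% power and a two-sided 5% test, you need roughly 16 × s² / Δ² animals per arm, where Δ is the improvement in percentage points.
7. Check that ten points remains plausible, try a range of values for s, and allow for lost cultures.

A small scoring bias matters here because Δ is squared. If an apparent ten-point benefit were really eight, you would need over half again as many animals. Should restaining fail, label the calculation as provisional and based on bundles, and budget for a double-labeled pilot instead of applying a fixed correction.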